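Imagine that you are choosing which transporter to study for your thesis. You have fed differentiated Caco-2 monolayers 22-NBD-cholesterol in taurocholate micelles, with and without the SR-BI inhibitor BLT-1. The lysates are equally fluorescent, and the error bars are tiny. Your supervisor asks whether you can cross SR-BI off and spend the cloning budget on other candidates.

Keep it in. This probe can miss SR-BI however often you repeat the assay. Rerun vehicle and 10 µM BLT-1 with 21-methylpyrenyl-cholesterol alongside, and choose your target afterwards. Expect that carrier-dependent tracer to lose over 60% where NBD loses essentially nothing. Findings vary between labs, so check your own monolayers. And don't assume NBD enters passively, since its uptake can drop with high-dose ezetimibe in Caco-2 cells or SR-BI deletion in mouse macrophages. Test carriers, ezetimibe and transporter knockdown before making it your control.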